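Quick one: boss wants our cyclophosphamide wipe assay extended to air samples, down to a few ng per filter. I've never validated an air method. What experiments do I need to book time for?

Book about two weeks of bench time, plus a month for storage tests. Start with 25 mm PTFE filters in IOM heads at 2 L/min.

First check blanks, matrix effects, quantitation limit and extraction recovery, using six filters each at about 2, 20 and 200 ng. Include cassette rinses, repeat on three days, and aim for at least 75% recovery, preferably 90%.

Next, pull air through spiked filters for a full shift at normal and high humidity, alongside unpumped controls. Put a sorbent tube behind them, because cyclophosphamide can evaporate. Do this early, as losses could mean changing sampler.

Finally, test storage at 0, 7, 14 and 28 days, both ambient and frozen, and run a field trial with paired samplers and blanks. ISO 23861 is a useful framework.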